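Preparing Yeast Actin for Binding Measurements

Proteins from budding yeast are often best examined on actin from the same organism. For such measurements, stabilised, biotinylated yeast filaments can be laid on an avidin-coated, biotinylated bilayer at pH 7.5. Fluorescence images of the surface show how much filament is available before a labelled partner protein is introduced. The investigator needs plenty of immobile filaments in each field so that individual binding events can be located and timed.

Begin loading at 50 mM KCl. Yeast actin is negatively charged, and attraction to positive avidin should help its biotins reach their pockets. Raising the salt to prevent sticking can therefore prevent capture too. If high salt is necessary, use neutravidin, which tolerates either condition, or native streptavidin, which needs 0.5–1 M. Judge specificity separately with biotin-blocked linker, and replace avidin with neutravidin if that control retains many filaments. These pairings are qualitative and may shift with the actin source, so compare coverage and controls at a few salt concentrations.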